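A microbiologist naturally assumes that a gene works if its variable repeat keeps the reading frame intact. Yet the repeat also encodes protein, and one extra amino acid can abolish detectable enzyme activity, for unknown reasons. Only assaying the product settles it.

Plant geneticists meet something similar when apparently repaired chromosomes survive the first meiotic division and fragment in the second. Attachment to their sister copies probably conceals the breaks. In each case, passing one requirement is mistaken for passing them all.

Exercise.

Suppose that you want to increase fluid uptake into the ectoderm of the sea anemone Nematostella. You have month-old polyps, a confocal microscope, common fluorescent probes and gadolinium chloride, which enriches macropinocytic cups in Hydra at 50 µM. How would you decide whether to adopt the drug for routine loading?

Solution. The drug's credentials concern a preliminary stage, and such evidence flatters a treatment whenever later steps can fail independently. A cup resembles the intact frame or unbroken-looking chromosome, and retained fluid is the outstanding requirement. Choosing by cups could mean adopting a useless loading aid.

In intact Hydra, that dose markedly raises cups without detectably raising dextran-filled vesicles after a 20-minute pulse. The evidence is limited and the explanation unsettled, so for Nematostella this is only a suspicion. Pulse treated and untreated polyps together with fluorescent dextran, wash, and count filled vesicles over equal areas, using three preparations of about ten animals per condition. Plan on the untreated yield unless that count rises.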